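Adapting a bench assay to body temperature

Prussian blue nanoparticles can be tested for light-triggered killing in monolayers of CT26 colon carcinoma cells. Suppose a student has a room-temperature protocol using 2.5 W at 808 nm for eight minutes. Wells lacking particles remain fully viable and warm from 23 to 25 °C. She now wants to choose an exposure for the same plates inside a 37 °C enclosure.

Find the tolerated power afresh at 37 °C, starting from one tenth of the bench value. Here, irradiate particle-free cultures from 0.25 to 1.5 W in quarter-watt increments. Keep a setting below the earliest loss, with at least 90% of the 24-hour viability of unlit cultures warmed alongside. The original 2.5 W should be presumed damaging, since the limit can fall to around 0.5–0.8 W. That estimate is thinly supported and varies with apparatus. A dose computed from the two-degree rise cannot replace the test, because bulk readings may understate what cells experience.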